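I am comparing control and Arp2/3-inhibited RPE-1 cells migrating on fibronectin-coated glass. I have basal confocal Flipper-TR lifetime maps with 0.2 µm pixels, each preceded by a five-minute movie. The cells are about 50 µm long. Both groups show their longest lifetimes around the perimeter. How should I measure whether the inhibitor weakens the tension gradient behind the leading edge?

Keep that perimeter out of the measurement. Cells on glass show a high-lifetime border 1–2 µm wide whether or not they protrude, apparently because unadhered membrane contributes there and reads roughly 0.25 ns higher. An edge-to-centre difference could therefore stay positive even if your inhibitor abolished the gradient. What protrusion produces is a steady fall over 10 µm or more.

1. Mark advancing and retracting sectors from your movies.
2. Bin each sector's lifetimes every 0.5 µm by distance d from the nearest edge.
3. Find where the pooled retracting profile becomes flat, and exclude that width everywhere. Try 2–3 µm first.
4. Fit each front with τ(d) = a − G·d out to 10–12 µm, stopping sooner if the pooled profiles plateau. Use one window for both groups.
5. Compare G between groups. Persistent migrators should give around 0.01–0.02 ns/µm.

The window has not been formally validated, and thin lamellipodia may mix both membranes farther in. Check that the rear slope is close to zero and that excluding another micrometre leaves your conclusion intact.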